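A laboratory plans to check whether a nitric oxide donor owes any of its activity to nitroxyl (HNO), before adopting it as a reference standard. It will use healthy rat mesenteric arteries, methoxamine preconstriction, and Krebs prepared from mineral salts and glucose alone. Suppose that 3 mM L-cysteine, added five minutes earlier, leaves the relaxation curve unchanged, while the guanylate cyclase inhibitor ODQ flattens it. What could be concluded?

The claim sought is one of absence, and it rests on a reagent having no effect. Such evidence counts only if the same test, in the same medium and tissue, would respond when the species is present. Otherwise a clean sample and a blind assay look identical.

This assay may be blind. In Krebs with no chelator, cysteine can fail to inhibit the known HNO donor Angeli's salt in these vessels, probably because trace copper oxidises HNO to nitric oxide. ODQ reduces responses to both species. The laboratory could therefore conclude that relaxation requires guanylate cyclase, but might wrongly certify a mixed donor as pure.

The cysteine result should be reported as inconclusive, with the buffer composition. It should be repeated with about 26 µM EDTA throughout, since EDTA restores inhibition of Angeli's salt, and with that donor tested in parallel. If cysteine lowers the potency or the maximal effect of both compounds, an HNO contribution is supported, though unproven. Only if it inhibits Angeli's salt and spares the proposed standard do the data argue against extracellular HNO.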